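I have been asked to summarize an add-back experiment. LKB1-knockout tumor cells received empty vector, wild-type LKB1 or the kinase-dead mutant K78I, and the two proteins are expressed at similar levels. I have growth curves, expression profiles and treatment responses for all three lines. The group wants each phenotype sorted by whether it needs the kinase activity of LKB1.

I cannot file whatever K78I rescues under "kinase-independent." Despite its label, it reportedly keeps roughly 10% of normal activity, and it can restore near-normal transcription and anti-PD-1 sensitivity while looking null for tumor growth. I will call it hypomorphic, list what it restores, and ask for inactive D194A, which resembles the knockout transcriptionally, at matched protein levels. A phospho-SIK blot sensitive to below 10% of wild type will check both alleles. Rescue by K78I alone would suggest that a little activity suffices. Only rescue by D194A too would support independence.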